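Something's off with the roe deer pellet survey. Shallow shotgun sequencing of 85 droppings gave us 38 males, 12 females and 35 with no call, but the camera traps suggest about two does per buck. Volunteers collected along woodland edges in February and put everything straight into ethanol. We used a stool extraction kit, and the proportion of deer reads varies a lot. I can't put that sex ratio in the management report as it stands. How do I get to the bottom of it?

I suspect the caller is losing does: it may need more reads to call a female than a male, or its female cutoff may be too high for your reference. Were all 35 uncalled samples female, you would have 47 does to 38 bucks.

1. Plot calls against deduplicated deer read count. Males dominating at low counts implicates the caller.
2. Recall sex from X/autosome dosage (in theory, males 0.5, females 1.0), using MAPQ 30, confidence intervals and one minimum for both sexes, initially 5,000 reads. This also exposes false males from stray Y matches. An imperfect reference may lower both ratios, so plot your better samples and set cutoffs between the two clusters.
3. Check mitochondrial reads for other deer or sheep.
4. Resequence weak samples, or use replicated amelogenin PCR.

If the male excess survives, genotype microsatellites for repeatedly sampled bucks. Edge sampling and cameras have their own biases, so report the ratio as unresolved meanwhile.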